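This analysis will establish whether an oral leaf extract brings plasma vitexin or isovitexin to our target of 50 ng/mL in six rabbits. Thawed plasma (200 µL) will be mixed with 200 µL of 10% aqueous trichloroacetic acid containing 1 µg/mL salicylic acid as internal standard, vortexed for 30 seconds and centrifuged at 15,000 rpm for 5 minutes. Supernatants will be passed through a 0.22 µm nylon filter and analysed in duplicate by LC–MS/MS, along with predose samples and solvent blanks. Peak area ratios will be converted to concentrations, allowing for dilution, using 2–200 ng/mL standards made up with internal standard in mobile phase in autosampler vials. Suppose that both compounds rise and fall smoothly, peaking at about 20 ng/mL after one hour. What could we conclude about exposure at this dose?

I notice that the plasma samples undergo precipitation and filtration, while the standards go straight into vials. Any loss that salicylic acid doesn't share equally becomes a concentration error. A true 50 ng/mL would read as 20 if the analyte's recovery and response, relative to the internal standard, were 40%.

Could they be that low? The nylon filter worries me most. Nylon is a polyamide, a material used to capture flavonoids through hydrogen bonding to their phenolic groups. An acidic aqueous supernatant with no organic solvent favours that binding, and a few hundred microlitres containing only nanograms could lose most of its analyte. Trichloroacetic acid can also carry protein-bound flavonoids into the pellet. Salicylic acid may suffer losses too, but it is too different chemically for me to assume they cancel.

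I also expect residual acid and plasma components to alter electrospray response in a way the solvent standards miss. That could move the ratio in either direction. The smooth curves don't reassure me, because a constant fractional loss preserves their shape. Duplicates, predose samples and solvent blanks would not reveal it either.

I could conclude that both compounds reach plasma and peak at around one hour, but not that they miss 50 ng/mL. Underestimation is likely and could readily be large enough to conceal reaching the target. I would spike blank plasma at 20 and 50 ng/mL and process it fully, comparing it with spikes added just before and after filtration to locate losses. I would then reassay retained plasma against identically processed plasma standards, preferably using methanol or acetonitrile precipitation and either centrifugation alone or a verified low-binding filter, before changing the dose.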